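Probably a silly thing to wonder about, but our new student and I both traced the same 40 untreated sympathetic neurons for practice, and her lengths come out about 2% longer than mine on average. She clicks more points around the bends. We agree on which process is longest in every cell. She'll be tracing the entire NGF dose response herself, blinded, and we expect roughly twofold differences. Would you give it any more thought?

No, that's good agreement. Clicking more points follows a curve more closely, so her lengths should come out slightly longer. A 2% offset is tiny beside a twofold effect, and because she is tracing every condition herself, blinded, it will essentially cancel in the comparisons.

Have her keep the same clicking style throughout, save the 40 paired tracings as your record of agreement between observers, and let her get started.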